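A microscopist would naturally assume that a well-spread platelet with neatly aligned fibres is pulling normally. Yet mild inhibition of its motor protein, myosin, can halve the force while barely altering its appearance, probably because little motor activity is needed to build that shape. The force has to be measured separately.

Similarly, a Borrelia mutant that colonises ordinary mice poorly can reach its parent's numbers in immunodeficient ones, probably because both populations approach an upper limit. A smaller inoculum separates them. In each case, the outcome seems to stop improving well before the underlying ability does.

Consider a worked case.

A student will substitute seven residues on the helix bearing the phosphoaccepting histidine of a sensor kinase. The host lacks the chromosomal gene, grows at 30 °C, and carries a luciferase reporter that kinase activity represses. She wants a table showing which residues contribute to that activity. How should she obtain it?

Repression corresponds to platelet shape or bacterial numbers, and autophosphorylation to force or colonising ability. Because residual activity can give complete repression, a table based on light would list too few important residues. Weakening the input by lowering expression is unproven for this system, so she should follow the platelet example and measure the activity itself.

Every mutant that represses normally remains unresolved, whatever its Western blot shows and however many cultures agree. She should purify these proteins with wild type and a histidine-to-alanine negative control, and incubate equal amounts with [γ-32P]ATP. After SDS-PAGE, she plots background-subtracted label per protein against time, within the linear range, for at least three repeats. Taking half the wild-type slope as a provisional cutoff, she enters any mutant clearly below it as important, even if its cells are fully dark.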